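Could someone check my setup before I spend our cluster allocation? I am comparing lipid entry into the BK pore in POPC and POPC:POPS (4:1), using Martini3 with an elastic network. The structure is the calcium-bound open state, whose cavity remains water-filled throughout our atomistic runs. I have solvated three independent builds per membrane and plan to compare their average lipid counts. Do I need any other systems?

**Best answer:** Those systems are enough for your question. Extra ones become necessary when a pore dewets atomistically but stays wet in the coarse-grained model, as calcium-free BK can. The retained water may then alter both lipid entry and its dependence on composition, so each membrane needs a water-excluded counterpart.

You are studying the open state, and your atomistic runs show that it stays hydrated. Ordinary solvation therefore gives you the relevant condition. Emptying the cavity would impose a state you are not asking about.

Go ahead with identical settings for both membranes and collect tens of microseconds for each. Use a counting cylinder of 1 nm radius that reaches 2 nm from the innermost filter residue toward the cytoplasm. Record headgroup beads, tail beads and distinct lipids, along with water as a routine check. Average within each build, and take the uncertainty from the spread between builds.

Report the difference as applying to open BK. If you find only occasional headgroups surrounded by water, describe them as visits, since they do not demonstrate block.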